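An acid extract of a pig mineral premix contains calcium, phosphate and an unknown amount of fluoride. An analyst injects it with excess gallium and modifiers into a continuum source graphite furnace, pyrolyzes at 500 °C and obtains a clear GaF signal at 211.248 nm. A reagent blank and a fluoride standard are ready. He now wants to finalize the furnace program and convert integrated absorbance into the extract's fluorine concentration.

Write the integrated absorbance at vaporization temperature T as A = A_blank + k(T)c + P(T), where k is sensitivity and P is phosphate overlap.

GaF formation makes k peak around 1200 °C. Further heat lets calcium compete, probably as CaF, leaving k roughly a fifth below its aqueous value at 1600 °C. P also rises with T. Heating harder to free more fluoride thus worsens both terms, and aqueous calibration corrects neither.

It follows that T should sit just above the signal maximum, usually at 1300 °C. Locate it by scanning standard and extract from 1000 to 1600 °C. These magnitudes are tentative, so check recovery with and without both interferents.

Now dilute toward 0.1 mg/L and add c_added = 0.1 mg/L at matching dilution, remaining below about 0.4 mg/L. Since A_spiked − A_sample = k × c_added, we obtain:

c_added × (A_sample − A_blank)/(A_spiked − A_sample) = c + P/k.

The estimate equals c only when P is negligible. Keep T low, dilute further if phosphate structure persists and the blank permits, and multiply by the dilution factor.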